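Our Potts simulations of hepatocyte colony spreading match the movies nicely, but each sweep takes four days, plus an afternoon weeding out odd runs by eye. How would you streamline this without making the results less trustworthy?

I'd automate the weeding first, then cut the number of runs, leaving the model that matches your movies alone.

Have each run log fragmented or vanished cells, extreme cell areas and contact with the domain edge. Set thresholds using a sweep you've already sorted by eye, and test them on another. Stop clearly invalid runs early, but keep their parameters, seeds and reasons for failure. Unusual but valid runs should stay in, since dropping them flatters the fit. You then only need to review thumbnails of borderline cases and a random 5% of passes.

For the sweep, replace any full grid with 100 to 200 Latin hypercube points at three seeds each. Refine around every promising region, saving 10 to 20 seeds for the finalists. Run one simulation per core, turn off live rendering, and write measurements only at the movie frame interval. If you have a cluster, a job array may be the biggest saving of all.

Should it still be too slow, a Gaussian process emulator trained on old sweeps can choose the next points. Leave lattice coarsening until last, because it changes the dynamics and needs recalibration.

Before switching, replay the shorter search on a completed sweep, which costs almost nothing. If it recovers the same parameter ranges and conclusions, you have good grounds to trust it.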